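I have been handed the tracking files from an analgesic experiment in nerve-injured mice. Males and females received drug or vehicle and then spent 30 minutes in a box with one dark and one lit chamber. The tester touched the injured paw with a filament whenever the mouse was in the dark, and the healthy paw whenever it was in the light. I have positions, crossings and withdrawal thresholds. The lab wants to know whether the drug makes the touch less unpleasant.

A drug can only reduce avoidance that would otherwise develop, and a protocol that produces avoidance in male mice may produce none in females. Their total time in light can still look alike, so totals will not warn me. If I average a responsive sex with an equally large one that has nothing to reduce, I will lose about half the effect. I should fix my plan before opening the files.

First, I will calculate each mouse's percent time in light in six five-minute bins and plot individual trajectories by sex and treatment. I will avoid cumulative percentages, which are strongly autocorrelated. Each mouse's shift will be its last bin minus its first, which separates learning from starting preference.

Next, I will fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction would argue against pooling, though small groups could easily miss one.

The decisive step is to examine vehicle males and vehicle females separately. Each group should prefer the dark overall while moving increasingly into the light. I will judge that from the mean shift, its confidence interval and the number of mice that rise. If a sex fails, I will show its data and call its drug effect inconclusive. I will pool only if both pass and behave similarly.

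Where the assay passes, I will estimate drug shift minus vehicle shift with a confidence interval. A significant rise in controls alone does not establish a difference. I will check crossings for sedation, remembering that they can track time in light, and thresholds for sensory relief, which could also reduce avoidance.

The evidence for female failure is thin and its cause is unknown, so my own controls must decide. Failure would not mean that females feel less pain. I would propose piloting stronger stimulation in each sex, with sham and unstimulated controls, and sizing new groups from that variability.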